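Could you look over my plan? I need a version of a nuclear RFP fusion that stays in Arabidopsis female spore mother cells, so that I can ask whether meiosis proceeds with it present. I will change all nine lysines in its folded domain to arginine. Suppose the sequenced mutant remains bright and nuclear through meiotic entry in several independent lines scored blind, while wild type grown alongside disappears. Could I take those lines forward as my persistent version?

Yes, you could take them forward. The difficulty with domain-wide replacements arises when the mutant disappears like wild type. With histone H1.1 in this cell type, a large folded-domain block does just that while concealing a substitution that causes persistence alone, so a negative block cannot exclude its lysines.

In the result you describe, the mutant stays. Whether masking comes from instability, weak expression or an alternative removal route, it shows up as an absence of persistence, and you would be looking directly at the retained protein. Your purpose also requires only a persistent version, so there is no need to find which of the nine positions is responsible.

Grow the independent mutant lines together with the wild-type reporter lines. Collect buds covering meiotic entry through the end of meiosis, stage the ovules by morphology, and image both genotypes with the same settings. Score meiotic progression on coded samples and compare the results by line. Use the nine-site construct as it stands and begin the meiosis experiment.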